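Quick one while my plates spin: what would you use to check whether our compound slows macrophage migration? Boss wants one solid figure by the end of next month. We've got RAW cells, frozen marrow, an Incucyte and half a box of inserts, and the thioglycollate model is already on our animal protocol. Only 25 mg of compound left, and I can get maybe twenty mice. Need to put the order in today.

I'd use marrow-derived macrophages in a transwell dose response, then confirm with one thioglycollate experiment if it works. RAW cells are fine for practice, but their proliferation muddies longer assays.

1. Order M-CSF, mouse C5a, a live/dead dye, counting beads, thioglycollate if needed, and antibodies to CD45, CD11b, Ly6G, Ly6C, F4/80 and Siglec-F (to exclude eosinophils). Check that your inserts are 5 or 8 µm and top up to about 60. Book twenty C57BL/6 mice of one sex, around eight weeks old.
2. Thaw marrow now and differentiate for seven days in 20 ng/mL M-CSF. Put 2 mg of compound into a 10 mM DMSO stock, and use the Incucyte to find doses that leave cells healthy.
3. Serum-starve for a few hours, pretreat for one hour, and load 100,000 cells per insert over about 10 nM C5a for four hours. Keep compound in both chambers and DMSO at 0.1% throughout. Run three doses, vehicle, no attractant and a cytochalasin D control in duplicate, using marrow from three mice. Swab the tops, stain with DAPI and count the undersides in Fiji.
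4. For the mice, use eight vehicle, eight treated and four unchallenged. Dose shortly before 1 mL of 3% thioglycollate, lavage at 24 hours, and count recruited monocytes and macrophages. The usual day 3 or 4 count can look normal despite slower migration, because cells may catch up or both enter and leave more slowly. Testing exit (LPS versus PBS for four hours on day 4) takes four arms and more mice than you have, so save it for a follow-up. Check blood monocytes too, and avoid intraperitoneal dosing if you can, as local irritation confounds the result.

At 10 mg/kg, two doses for eight 25 g mice take 4 mg, so you have enough. Check today that your protocol covers giving the compound itself, because an amendment could be the slowest step.

If you lack approval or a tolerated dose with known exposure, skip the mice and add an Incucyte scratch assay, imaging every two hours for a day. That is also the better main assay if you care about general motility and have the WoundMaker. Dose response, viability and either second assay will make a solid figure.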